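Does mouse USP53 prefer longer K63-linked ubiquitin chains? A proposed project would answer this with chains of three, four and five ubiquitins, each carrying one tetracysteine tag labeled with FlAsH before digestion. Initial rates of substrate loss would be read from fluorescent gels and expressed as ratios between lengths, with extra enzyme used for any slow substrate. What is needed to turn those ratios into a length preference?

For length n, write labeled rate = f(n) × native rate. A ratio between lengths gives the native preference only if f is equal for both, which extra enzyme cannot ensure. With FlAsH-labeled K63 triubiquitin and the USP54 catalytic domain, f is below one, and mouse USP53 could conceivably behave similarly.

Measure f for each length through Coomassie time courses of labeled, tag-only and native chains under identical conditions. Where it falls short, test chains with TAMRA–maleimide on one proximal C-terminal cysteine, a design USP53 accepts. Build the profile from substrates whose f is near one.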